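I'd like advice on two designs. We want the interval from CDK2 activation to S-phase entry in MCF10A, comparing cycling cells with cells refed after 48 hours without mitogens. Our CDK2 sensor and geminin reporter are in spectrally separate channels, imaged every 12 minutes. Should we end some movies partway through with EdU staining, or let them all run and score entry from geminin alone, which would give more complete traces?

Bleed-through would be most people's concern, but your separate channels take care of that. Mine is that one scoring rule would serve two populations although it comes from only one, which tends to make the second resemble the first. In calorimetry, the temperature rule for pure poly(lactic acid) assigns a plasticised blend the pure polymer's crystal form, even when it has grown another.

Starvation is your plasticiser. Geminin onset approximately marks replication in cycling MCF10A, whereas in the first cycle after release EdU appears about an hour later, possibly owing to replication stress. Geminin alone would trim that hour from just one arm and distort the difference you want.

Take the first design, since the hour is only a rough estimate. In both conditions, pulse EdU for 10–15 minutes while many cells are entering S phase, then fix straight away. Using one onset detector, bin cells by time since onset, with over 50 per 20–30 minutes, and find where median EdU leaves G1 background for good. Add each condition's own delay to its intervals, expecting almost none for the cycling cells.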